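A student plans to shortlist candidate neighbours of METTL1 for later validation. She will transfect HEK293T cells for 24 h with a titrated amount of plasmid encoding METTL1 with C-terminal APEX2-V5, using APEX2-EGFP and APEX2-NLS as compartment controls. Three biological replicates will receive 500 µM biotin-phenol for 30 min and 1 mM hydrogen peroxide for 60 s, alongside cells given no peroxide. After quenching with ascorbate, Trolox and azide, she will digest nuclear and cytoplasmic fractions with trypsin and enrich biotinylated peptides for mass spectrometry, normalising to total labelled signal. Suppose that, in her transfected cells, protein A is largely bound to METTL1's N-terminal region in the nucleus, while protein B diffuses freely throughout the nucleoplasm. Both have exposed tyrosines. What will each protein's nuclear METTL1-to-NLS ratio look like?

My first question is whether an enzyme on METTL1's C terminus can reach a partner at its N terminus. METTL1 is only about 31 kDa, with a folded core a few nanometres across, while biotin-phenoxyl radicals label over roughly 10 to 20 nm. Protein A would need to sit well beyond the dimensions of an ordinary complex to escape. Even allowing for a flexible N terminus, that seems unlikely, and its tyrosines are exposed.

Next I wonder whether overexpression could wash out the contrast. Excess unbound fusion labels bystanders and dilutes A's share of the signal. But the plasmid is titrated, and A is largely bound in these transfected cells, where the fusion probably makes up much of the METTL1. Much of A therefore spends the whole minute beside a radical source, whereas it meets APEX2-NLS only by chance. Endogenous METTL1 would have to hold nearly all of A, or the enzyme would have to be abundant enough to label almost everywhere equally, to erase that advantage. I would expect some compression at most.

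Could B look enriched simply because it wanders through the labelling zone? It will certainly be biotinylated and will exceed the no-peroxide control. However, it wanders past APEX2-NLS in the same way. Its labelling in each sample scales with overall nuclear enzyme activity, which normalising to total labelled signal within the nuclear fraction largely cancels. Heavy labelling of METTL1 itself and its partners could reduce B's share a little, but would not raise it.

So I expect protein A to have a nuclear METTL1-to-NLS ratio clearly above one, and protein B to sit near one or slightly below. The exact enrichment of A depends on occupancy and expression, but the design should put A on her shortlist and leave B off it.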